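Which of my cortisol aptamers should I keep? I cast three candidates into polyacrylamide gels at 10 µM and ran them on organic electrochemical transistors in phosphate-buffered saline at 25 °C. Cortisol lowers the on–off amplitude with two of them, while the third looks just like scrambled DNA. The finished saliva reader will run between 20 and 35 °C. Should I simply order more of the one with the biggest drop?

Don't choose until you have compared them at several temperatures. An aptamer's signal can vanish or reverse while it still binds, apparently because temperature changes how it refolds. Your flat candidate may already be in its binding shape at 25 °C. Cortisol's neutrality is no obstacle, since refolding evidently changes capacitance even in gels this dilute.

Make at least three gels per candidate, plus matched scrambled controls, and hold them at 20, 21, 25, 30 and 35 °C. At each temperature, let the blank amplitude ΔV₀ stabilize, then add ascending cortisol concentrations, waiting 15 minutes each time. Record R = ΔV − ΔV₀ with its sign. Where R clearly beats the controls, fit R = Rmax·c/(KD + c), with c the free concentration and KD an apparent value.

Add temperatures around any null or flip, and use calorimetry to see whether binding survives there. Keep a candidate that stays strong with one sign across your range, or thermostat the reader away from the null. The evidence covers only two aptamers on one platform, so yours may never reverse.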